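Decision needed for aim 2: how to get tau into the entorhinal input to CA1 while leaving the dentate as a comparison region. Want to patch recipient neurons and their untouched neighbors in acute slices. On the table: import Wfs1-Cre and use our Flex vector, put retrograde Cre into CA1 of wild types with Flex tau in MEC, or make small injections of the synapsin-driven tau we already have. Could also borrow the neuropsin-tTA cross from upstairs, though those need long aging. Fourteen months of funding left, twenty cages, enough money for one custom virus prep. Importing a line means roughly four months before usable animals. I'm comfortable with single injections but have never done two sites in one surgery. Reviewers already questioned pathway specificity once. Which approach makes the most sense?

I'd import Wfs1-Cre. In dorsal MEC, it targets the layer II cells that project to CA1 while largely sparing the dentate input, which answers your reviewers with a surgery you already know. Four months for animals and four to six weeks of expression leave over eight months to record and analyze. Crossing carrier males to wild types should fit within twenty cages.

Start at AP −4.85, ML 3.45 and DV −3.3 mm from bregma. Going about 0.4 mm deeper can shift tau toward the dentate and spoil your comparison. The boundary is uncertain, so check both subfields in your first mice and map every injection's ventral extent.

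Assuming your Flex vector already carries tau, save the custom prep for making recipients visible in live slices. That takes a fluorophore fused to tau, since a separate reporter marks only donors. Tags can alter spread and the signal may be faint, so first try patching blind with biocytin and staining for human tau afterward.

While you wait, pilot that workflow with your synapsin tau, at about 200 nL per injection. Keep virus out of CA1, whose pyramidal cells also express Wfs1.

Retrograde Cre is the fallback if the import slips past six months, or the better choice if you want layer III input. You could do two separate surgeries, with protocol approval, but spill into the dentate would compromise your comparison. Synapsin tau and neuropsin-tTA both load the dentate input directly, so neither suits the main experiment.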